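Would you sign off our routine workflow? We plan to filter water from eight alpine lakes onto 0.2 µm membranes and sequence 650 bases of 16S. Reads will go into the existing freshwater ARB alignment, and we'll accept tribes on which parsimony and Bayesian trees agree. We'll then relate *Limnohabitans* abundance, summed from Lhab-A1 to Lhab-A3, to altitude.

Your acceptance rule treats two results as separate witnesses, although they have a weak point in common. Such results can coincide without being right. In flies, two gene-disabling methods can both cause sickness when inherited null mutants are healthy, possibly because different artifacts look alike in so broad a readout.

What your trees share is their alignment and labels. With these genera only a few bases apart, both could count outsiders as *Limnohabitans* and distort your altitude trend.

So it isn't ready yet. The curated references need testing, particularly Lhab-A2, which appears to be part *Limnohabitans* and part *Polaromonas* relatives. Both occur in mountain lakes, so habitat won't decide it. Add near-full-length cultured sequences of those two, *Rhodoferax*, *Curvibacter* and the remaining neighbours. Realign ungapped references and reads together in MAFFT, then build trees with and without trimming to your region. Where a tribe divides, follow the branch that your reads join. Sum only those supported as *Limnohabitans* at both lengths, and list uncertain ones by family and tribe.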